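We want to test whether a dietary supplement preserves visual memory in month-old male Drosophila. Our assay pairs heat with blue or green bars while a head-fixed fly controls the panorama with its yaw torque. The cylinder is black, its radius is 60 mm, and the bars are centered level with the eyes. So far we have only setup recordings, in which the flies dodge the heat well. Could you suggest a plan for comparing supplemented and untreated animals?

The usual approach is to accept good heat avoidance as proof that the rig works and start the treatment groups, but escaping heat does not require memory. On black, eye-level color bars can leave memory near zero even in healthy flies that discriminate them. Both diets could then score nothing, and you would miss a useful supplement.

1. Raise the bar centers to 20° above the eye. This is the change that matters most. Height equals radius × tan(elevation), so edges at +10° and +30° belong 10.6 and 34.6 mm above eye level. Use four alternating bars, each 40° wide, centered 90° apart.
2. Level each head under a scaled eyepiece, with the clamp in its recording orientation. Frontal retinal elevation is roughly bar elevation minus upward pitch, so a head tipped up 20° undoes your correction. Tipping heads down is only a partial substitute for moving bars, since lateral images barely shift.
3. Check the position in your own animals, because the recommendation rests on young females of one strain in one apparatus. Run separate untreated males at each 10° step from −20° to +30°. Include young males, so that age-related loss does not obscure the best height.
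4. Choose by the heat-off score, (safe time − punished time)/total time. Compare heights with a Kruskal-Wallis test and confirm the winner in new flies.
5. If scores remain weak, remeasure the geometry. Then Fourier-transform the pretraining heading histogram and calculate 2 × A180/(A120 + A72), where each A is the amplitude at that angular period. A value near one suggests no spontaneous pattern preference, although a higher one does not validate the height.
6. Fix the layout and compare the diets on heat-off scores. Interleave the groups, balance which color is punished, and keep the operator blind to diet.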